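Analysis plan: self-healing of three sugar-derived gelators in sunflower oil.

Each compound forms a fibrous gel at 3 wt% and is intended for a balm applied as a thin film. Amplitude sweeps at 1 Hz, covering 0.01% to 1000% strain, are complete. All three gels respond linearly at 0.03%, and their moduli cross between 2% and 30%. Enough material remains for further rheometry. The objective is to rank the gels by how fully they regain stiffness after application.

The primary endpoint will be recovery after 700% oscillatory strain, with recovery after 100% reported alongside it. Simply exceeding the crossover is insufficient, because a flowing gel may retain fibres that reconnect readily yet would be broken by spreading. Crossover values will not enter the ranking.

1. A stable baseline, G′₀, will be recorded on fresh gel at 0.03% and 1 Hz.
2. Strain will rise from 100% to 700% in 100% steps, each lasting 3 minutes and followed by 30 minutes at 0.03%.
3. To separate amplitude from history, fresh loadings will undergo four cycles at 100%, 700%, or the strain giving roughly half recovery. Each cycle will comprise 10 minutes of breaking and 50 of recovery, with recovery extended for all gels if G′ is still climbing.
4. Every recovery will be calculated as 100 × recovered G′ / G′₀.
5. Edges will be inspected for fracture and ejection, and low values rechecked at a second gap.

The 700% ceiling has limited support, so the full curve of recovery against strain will accompany the ranking.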